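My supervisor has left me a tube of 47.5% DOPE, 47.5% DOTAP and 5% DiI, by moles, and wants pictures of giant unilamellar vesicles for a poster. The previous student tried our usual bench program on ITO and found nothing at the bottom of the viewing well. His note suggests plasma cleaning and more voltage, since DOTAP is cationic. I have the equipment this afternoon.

His changes alone would leave me with a few drifting multivesicular objects. At 5 mol%, DiI can make these bilayers interconnect at room temperature, which probably blocks swelling however fluid they are. I need the complete mixture to be lamellar, so I will hold the chamber at 3 ± 1 °C for the full three hours of electroformation. I will still plasma-clean and step up the amplitude, but only in cold runs. Pictures can be taken at room temperature. If the well is empty again, my first check is how cold the chamber really was.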